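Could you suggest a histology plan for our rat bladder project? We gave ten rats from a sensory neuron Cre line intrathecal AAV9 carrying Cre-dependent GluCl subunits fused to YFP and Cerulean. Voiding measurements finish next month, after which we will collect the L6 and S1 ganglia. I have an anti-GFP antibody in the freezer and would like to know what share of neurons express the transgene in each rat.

Order an RNAscope eGFP probe before collection, checking that it matches your tags. Channel fusions may yield so little protein that your antibody misses expressing cells, although support for this is limited to qualitative mouse observations. Staining adjacent sections will let you check.

Hybridise matched sections with the eGFP probe and a negative-control probe. Set the cutoff two standard deviations above mean negative-probe intensity, and report the share of neurons above it as containing either subunit's mRNA. Also inject Cre-negative rats now and score them after the same interval, because uninjected animals cannot reveal leak.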